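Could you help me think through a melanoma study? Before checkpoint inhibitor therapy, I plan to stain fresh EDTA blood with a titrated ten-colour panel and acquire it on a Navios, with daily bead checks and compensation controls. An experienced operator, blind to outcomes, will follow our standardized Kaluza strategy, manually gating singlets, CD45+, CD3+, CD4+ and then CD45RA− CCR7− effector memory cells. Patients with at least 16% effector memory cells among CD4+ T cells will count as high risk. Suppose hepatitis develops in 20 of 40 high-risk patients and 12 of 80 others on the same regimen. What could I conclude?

Hepatitis would occur in 50% of the high-risk group and 15% of the others. If that contrast later proved misleading despite satisfactory controls, the first step to revisit would be gate placement. Beads and compensation controls check the measurement of fluorescence, but cannot show where an operator divides the continuous CCR7 and CD45RA distributions. Another analyst might turn 15% into 17% and change a patient's category.

To create a 35-point risk difference, however, those decisions would have to track future hepatitis strongly. One experienced, blinded operator following a standard strategy on pretreatment samples has no evident way to do that. Inconsistent gating would mainly move borderline patients regardless of outcome, which tends to weaken an association. A consistent offset could affect how well the 16% threshold transfers to another laboratory, but would not invalidate the comparison here.

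The supported conclusion is that, at the prespecified threshold, a high pretreatment CD4+ effector memory proportion predicts about 3.3 times the risk of hepatitis on this regimen, with an approximate 95% confidence interval of 1.8 to 6.1. Sensitivity is 62.5% (20 of 32), specificity is 77% (68 of 88), positive predictive value is 50% and negative predictive value is 85%. This is useful risk stratification, although it does not show that the cells cause hepatitis. Because 12 of the 32 cases arise below the threshold, both groups still need liver monitoring.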